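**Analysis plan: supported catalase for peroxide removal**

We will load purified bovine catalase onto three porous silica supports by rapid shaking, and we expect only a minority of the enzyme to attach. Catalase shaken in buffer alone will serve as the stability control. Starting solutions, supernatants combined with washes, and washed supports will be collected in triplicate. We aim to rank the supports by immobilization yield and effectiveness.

The stability control contains no silica, so it would miss any inactivation of dissolved catalase caused by shaking with a support. At low binding, this could greatly inflate activity-based yield and depress effectiveness.

Both rankings will therefore rest on protein, measured against support-shaken buffer blanks after checking for precipitate. Bound protein will equal protein offered minus protein recovered. We will calculate yield as bound/offered, and effectiveness as support activity/(bound protein × initial U/mg). Because the effect is uncertain for silica, we will test whether the recovered liquid's U/mg falls beyond replicate error.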